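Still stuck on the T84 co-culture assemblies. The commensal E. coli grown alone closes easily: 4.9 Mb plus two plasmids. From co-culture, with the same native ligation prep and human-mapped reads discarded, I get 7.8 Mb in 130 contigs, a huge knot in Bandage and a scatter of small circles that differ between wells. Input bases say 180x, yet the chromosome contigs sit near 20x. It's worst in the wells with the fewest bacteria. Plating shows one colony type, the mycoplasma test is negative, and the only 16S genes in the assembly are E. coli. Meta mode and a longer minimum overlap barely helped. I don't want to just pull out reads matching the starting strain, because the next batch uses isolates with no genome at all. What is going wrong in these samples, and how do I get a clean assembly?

Your best suspect is human DNA surviving the filter, especially satellite repeats. These map poorly to GRCh38, carry no 16S, and assemble into knots and spurious circles. With 20x from a nominal 180x, nearly 90% of your input may be host.

To confirm, align the knot and circles to T2T-CHM13 and run Tandem Repeats Finder. Human hits or 171 bp periodicity would settle it. Then work through the following, none of which needs a bacterial reference:

- Refilter against T2T-CHM13v2.0 with minimap2's map-ont preset, keeping only unmapped reads (samtools view -f 4). Remove any mapping quality cutoff, because host repeats often score zero.
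- Select reads with Dam methylation (6-methyladenine at GATC), which E. coli has and humans lack. Basecall your native reads with a 6mA model, preserving the MM/ML tags. Start by requiring three confidently called GATC sites, at least half methylated, and adjust until almost no human-mapped reads pass.
- Drop remaining reads that are more than about half tandem repeat, since mappers can miss them altogether.
- Remove reads under 1 kb and rerun Flye without --asm-coverage. Subsampling before cleanup throws away scarce bacterial reads.
- If a knot remains, discard reads mapping to its confirmed host contigs and reassemble.

Check that your known strain keeps both plasmids through this process before trying the unknowns. Compare with and without Dam selection, since refiltering may suffice, and skip it for Dam-negative isolates.

Filtering won't raise that 20x, and you want 40x or more for reliable closure. Next time, lyse the T84 cells with saponin and digest with DNase before extraction. Simpler still, if you only need the isolate's genome, plate it from the well and sequence an overnight culture.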